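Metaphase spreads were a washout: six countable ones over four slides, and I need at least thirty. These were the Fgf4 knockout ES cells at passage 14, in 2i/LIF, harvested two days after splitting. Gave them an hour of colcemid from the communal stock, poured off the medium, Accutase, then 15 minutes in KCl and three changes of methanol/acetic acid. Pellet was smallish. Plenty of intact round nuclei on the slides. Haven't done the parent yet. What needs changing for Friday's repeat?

You probably poured away many of your mitotic cells, which round up and detach easily. On Friday, pool the colcemid medium and any rinse with the Accutase harvest before spinning.

There may also have been few cells dividing, as Fgf4 nulls can slow markedly in long-term serum-free 2i/LIF. Move them onto fibronectin in 2i/LIF plus 10% FBS now and seed generously, since they may not recover fully by Friday.

Weak arrest is another suspect, so use fresh colcemid at 0.1 µg/mL for two hours. Split on Wednesday or Thursday to get a 60 to 70% confluent T25, and feed a few hours beforehand. Run the parent alongside.

Keep the 15 minutes in KCl (75 mM, 37 °C), add a few drops of fresh 3:1 fixative before spinning at 200 g, and resuspend the final pellet in just 100 to 200 µL.

Check one slide first. Almost all round nuclei again means too few mitoses, so try three hours. Tight chromosome clumps need longer swelling or more humid drying. Meanwhile, concentrate and drop any leftover suspension.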